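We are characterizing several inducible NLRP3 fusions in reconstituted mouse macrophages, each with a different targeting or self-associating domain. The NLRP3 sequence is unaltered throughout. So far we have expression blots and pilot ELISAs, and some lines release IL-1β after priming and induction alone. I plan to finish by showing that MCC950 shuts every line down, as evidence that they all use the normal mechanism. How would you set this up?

Allow for some lines resisting MCC950 while still using their NACHT domain. Forced clustering appears to loosen the closed conformation that the drug maintains, and neither an unaltered sequence nor dosing ahead of expression guarantees inhibition.

1. Image each line and measure IL-1β with and without nigericin. Punctate lines that need no trigger are the likely resistant ones.
2. Give those lines a wider panel: MCC950 at 0.1–10 µM, oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM. Dose 30 minutes before LPS and inducer, harvest about 11 hours later, and calculate 100 × treated/vehicle within each line.
3. Confirm that MCC950 inhibits R258W and nigericin-stimulated wild-type NLRP3. Discard any panel dose that inhibits a trimerized pyrin domain, since that indicates effects on priming, viability or downstream steps.
4. Disable ATP binding in resistant fusions with a Walker A mutation.

A fusion that responds to the other drugs and needs ATP binding still signals through NACHT. If it does neither, suspect that the tag simply gathers pyrin domains. These expectations rest on few constructs, so test each of yours.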